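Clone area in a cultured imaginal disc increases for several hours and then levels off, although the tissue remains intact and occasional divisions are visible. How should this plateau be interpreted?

Treat the plateau as probable culture decline until you've shown otherwise. Discs can look intact long after growth slows, and occasional divisions may just be cells finishing their cycles, splitting existing volume without adding any. I'd consider three explanations, in this order.

1. Growth has slowed throughout the disc, through inadequate medium or imaging damage. Compare EdU or phospho-histone H3 in fresh, cultured but unimaged, and imaged discs. If both cultured groups fall, try Grace's with 5% FBS and 20 nM 20-hydroxyecdysone. For early third-instar wing discs, also try adenosine deaminase at about 8.3 ng/ml before adding further hormones, since it clears adenosine, which can inhibit proliferation. The benefit is uncertain, so compare late growth in sibling discs with and without it. If only imaged discs fall, reduce the light.
2. The clone is growing but its projected area isn't, because cells are getting taller, packing more tightly or entering a fold. Cell number or volume will keep rising, so measure those instead. Early flattening under the mount can also mimic growth.
3. Cell loss is balancing division. Look for basal pyknotic nuclei or Dcp-1 staining. Death concentrated at clone borders suggests competition.

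Start by counting nuclei per clone in your existing stacks, and comparing with neutral clones or surrounding tissue. If everything stalls at the same time after dissection, blame the culture and use only the earlier window for growth rates. I'd call it biological only if control clones keep growing, or the same slowdown appears in discs fixed directly from larvae of matching ages.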